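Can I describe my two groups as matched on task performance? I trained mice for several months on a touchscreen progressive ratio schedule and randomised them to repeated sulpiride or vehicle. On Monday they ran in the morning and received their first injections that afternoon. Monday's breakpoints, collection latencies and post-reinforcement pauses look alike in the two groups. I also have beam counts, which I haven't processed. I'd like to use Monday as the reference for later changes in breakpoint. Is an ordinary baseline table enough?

Summarise Monday's task measures by assigned group and use them as your baseline, just as you propose. An ordinary table is enough.

Similar breakpoints and latencies need more scrutiny when animals perform with a dopamine antagonist in their system. Practised, cued actions can then hold up while spontaneous activity falls, so normal performance cannot establish that the drug did nothing. Your mice finished Monday's session before their first injection. No drug effect could be hiding in those numbers, and you don't need the beam counts to validate them.

Here is the full procedure.

1. Apply your usual session checks, such as looking for blocked reward lines or unresponsive screens. Use the same exclusion rules in both groups, because an equipment fault can resemble an early decision to quit.

2. Take one value per mouse for each measure. Breakpoint is the last response requirement completed. For collection latency and post-reinforcement pause, the session median limits the influence of occasional long waits.

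3. Tabulate the number of mice in each group, with means and standard deviations, or medians and interquartile ranges for skewed measures. Plot individual animals as well, since similar averages can conceal different spreads.

4. Judge balance by the size of the differences relative to that spread. Significance tests add little after randomisation, and a nonsignificant result would not demonstrate equivalence.

5. Compare Monday with the last few training days to confirm that it was a representative session. A noisy baseline makes later adjustment less useful.

6. Analyse later breakpoints with treatment as a factor and Monday's breakpoint as a covariate. If you include several treatment days, account for repeated observations of each mouse.

Provided the table bears out your impression, you can write that the groups showed comparable task performance before treatment began.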